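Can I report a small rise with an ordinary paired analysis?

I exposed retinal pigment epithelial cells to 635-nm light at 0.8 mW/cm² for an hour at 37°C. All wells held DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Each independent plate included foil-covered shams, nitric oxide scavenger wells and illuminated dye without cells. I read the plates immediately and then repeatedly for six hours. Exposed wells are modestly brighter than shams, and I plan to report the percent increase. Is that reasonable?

Best answer: Your exposed and sham wells both contained 8 mM pyruvate, which makes this a straightforward comparison. These assays can mislead when moving cells into clear buffer removes their fuel or replaces it with something like succinate, since the light response can then disappear or reverse. Your cells had the recommended fuel throughout, so go ahead as planned.

1. Average the replicate wells for each condition on each plate. Treat independent cultures as your replicates, since neighboring wells share the same preparation.
2. At each time, calculate 100 × (exposed − sham)/sham, using the sham from that plate.
3. Report the mean change with its confidence interval, and show the raw fluorescence alongside it. For a test at your chosen primary time, pair the exposed and sham means by plate.
4. Look at the controls you already collected. The scavenger should suppress the increase, and illuminated dye alone should not account for it.
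5. Plot the full time course. DAF-FM accumulates signal, so use slopes if you want to discuss production rates. A well that stays bright is not necessarily still making extra nitric oxide.

A modest effect is no cause for concern. Something around 15% is a reasonable expectation under these conditions. Your dose works out to 2.88 J/cm², close to where the response tends to level off, so a longer exposure would probably add little. The gap may also narrow soon after exposure and widen again at around an hour and a half, which is a reason to keep the time points separate.

If the controls behave, report that red light increased the intracellular nitric oxide signal. State the buffer, irradiance and reading time, and confine the claim to those conditions, since this assay does not establish what happens in complete medium or tissue.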